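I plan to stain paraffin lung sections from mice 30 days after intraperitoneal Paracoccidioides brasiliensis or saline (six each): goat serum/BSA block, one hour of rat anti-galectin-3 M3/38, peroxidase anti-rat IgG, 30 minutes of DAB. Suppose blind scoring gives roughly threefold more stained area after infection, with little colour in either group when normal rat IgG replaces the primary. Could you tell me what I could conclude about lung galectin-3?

I picture a galectin-3 molecule in this lung. In a saline mouse, it sits mostly in alveolar macrophages and airway epithelium. After a month of infection, it may well be in a recruited macrophage surrounding yeast. The minutes between death and fixation allow little new synthesis, and fixation then holds it through processing, so I expect it to reflect the living tissue.

Could the colour come from something else? Inflamed lung contains peroxidase-rich leukocytes, Fc receptors and mouse immunoglobulin that anti-rat IgG might recognise, while yeast walls can be sticky. To mimic a threefold rise, these would have to supply about two thirds of the infected lung's stained area. They would also colour the normal rat IgG sections, which are nearly blank. That control cannot exclude M3/38 itself recognising a fungal component, but this is a well-established monoclonal, and I have no reason to expect such binding. It would also appear as yeast outlines, easily distinguished from host cytoplasm.

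Finally, my molecule spends 30 minutes under DAB, long enough for strong sites to saturate and faint ones to cross the scoring threshold. With identical development, that could alter the size of the ratio, but it would hardly create the difference.

I would conclude that infection increases lung galectin-3 immunoreactivity at day 30, with roughly threefold more positive area. Accumulating galectin-3-rich macrophages are probably a major contributor. The result does not establish threefold more protein, more expression per cell, or a role in controlling the fungus.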